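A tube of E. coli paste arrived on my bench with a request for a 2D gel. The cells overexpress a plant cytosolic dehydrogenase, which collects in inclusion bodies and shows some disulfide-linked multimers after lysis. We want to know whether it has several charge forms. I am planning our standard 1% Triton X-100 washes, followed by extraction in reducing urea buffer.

Would the detergent cause trouble? It can when aggregates are anchored in membranes, where it enlarges them and makes them resist focusing buffer, probably by uncovering transmembrane segments. This enzyme is cytosolic and sits in ordinary inclusion bodies, so it has no such segments to uncover. I will wash with Triton as planned to remove membrane contaminants, rinse it out, and dissolve the pellet in 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT. Then I will clarify, check recovery as usual and focus.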